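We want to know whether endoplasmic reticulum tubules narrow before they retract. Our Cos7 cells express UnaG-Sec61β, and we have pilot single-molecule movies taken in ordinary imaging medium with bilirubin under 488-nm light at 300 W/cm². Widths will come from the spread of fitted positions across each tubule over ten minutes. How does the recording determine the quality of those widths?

Observed width² ≈ true width² + localization blur², and blur² scales roughly as 1/photons. Photons accumulate until bilirubin photo-oxidizes, for a mean time of 1/k_off.

In air, k_off ≈ 0.10 × 300 = 30/s. With oxygen scavenged, k_off ≈ 0.02 × 300 = 6/s. Events therefore last fivefold longer and widths sharpen, while bilirubin rebinding sustains blinking.

So record in strongly buffered, glucose-rich medium with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. This also guards against light-induced freezing, which would hide retraction. Evidence for protection is limited, so compare movement in lit and unlit cells.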